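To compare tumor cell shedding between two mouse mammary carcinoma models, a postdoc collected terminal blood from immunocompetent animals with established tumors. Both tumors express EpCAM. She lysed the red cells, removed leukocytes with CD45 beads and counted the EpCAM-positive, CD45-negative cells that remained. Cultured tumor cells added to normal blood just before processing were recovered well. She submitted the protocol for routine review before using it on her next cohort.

The protocol should stop using CD45 to remove cells. In patients, some circulating tumor cells carry CD45, and uptake from leukocyte vesicles is one route. If that happens in these mice, both the beads and the gate could lose tumor cells, perhaps unequally between models. Her spike cannot reveal this, because cultured cells start out CD45-negative. Human frequencies may not apply, so she should measure the fraction as follows.

1. Omit the beads, record the blood volume and stain fresh for EpCAM, viability, nuclei and CD45, each in its own channel.
2. Add a pooled lineage channel. The human set is CD3, CD14, CD16, CD19, CD20 and CD56. Mice need a validated adaptation, with markers such as NKp46 for natural killer cells and Ly6G for neutrophils. Leave out anything the tumors express.
3. Draw wide singlet and scatter gates that include leukocyte-sized cells, and keep live, nucleated events.
4. Split these by lineage and retain EpCAM-positive cells on both sides, setting the threshold with fully stained tumor-free blood and fluorescence-minus-one controls.
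5. Sort the lineage-negative cells into CD45-negative and CD45-positive tubes.
6. Save the lineage-positive candidates in a third tube, since tumor cells in patients can also carry CD3, CD14 or CD16.
7. Image the second and third tubes to reject doublets and leukocytes. Ideally, compare copy-number profiles from all three with the animal's white cells, sorting extras to cover failures.
8. Establish each tube's background from equal volumes of tumor-free blood.
9. Repeat the spike with tumor cells grown for about 16 hours across a permeable insert from leukocytes, confirming that they gain CD45 and stay lineage-negative.

For each mouse, she should add the first two tubes to the verified cells in the third, divide by blood volume and show the subsets too. The comparison will still leave out clusters and EpCAM-negative cells.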